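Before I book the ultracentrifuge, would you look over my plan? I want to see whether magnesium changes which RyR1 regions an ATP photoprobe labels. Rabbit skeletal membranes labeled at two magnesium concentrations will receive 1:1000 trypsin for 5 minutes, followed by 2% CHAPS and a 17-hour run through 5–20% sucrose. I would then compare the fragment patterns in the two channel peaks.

Collect both gradients completely, pellets included. Your digest will sediment like intact RyR1, yet most of its heavily labeled 70-kDa C-terminal fragment will remain higher up, so the peaks undercount that region.

At each magnesium concentration, include an excess-ATP control and save some unspun, solubilized digest. Compare this with proportional loads of peak, pooled remainder and pellet. Locate depleted competable bands and sequence their N termini, since the calcium pump nearby also carries competable label. Judge magnesium's effect only after quantifying each channel fragment wherever it ends up.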